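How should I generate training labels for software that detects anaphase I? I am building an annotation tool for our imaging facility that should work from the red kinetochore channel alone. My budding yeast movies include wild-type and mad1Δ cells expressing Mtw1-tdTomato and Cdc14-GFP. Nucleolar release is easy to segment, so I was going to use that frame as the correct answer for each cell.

Take your labels from Rec8-GFP Mtw1-tdTomato movies instead. Cells lacking Mad1 often release Cdc14 before their kinetochores split at metaphase I, so your detector would learn to announce anaphase prematurely.

Label the first frame in which bulk Rec8 falls abruptly and stays low, allowing for residual pericentromeric signal. Tune one threshold against poleward separation in both genotypes. Label kinetochore reclustering and splitting separately too, since the mutant reaches metaphase slowly but leaves it quickly. Don't just filter out cells with reversed order, as that would bias your training set.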